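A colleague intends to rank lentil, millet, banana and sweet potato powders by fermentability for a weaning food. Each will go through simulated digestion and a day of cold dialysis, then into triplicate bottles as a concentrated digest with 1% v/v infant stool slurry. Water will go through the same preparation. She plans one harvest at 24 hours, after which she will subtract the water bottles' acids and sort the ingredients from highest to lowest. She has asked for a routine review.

Add a harvest from every bottle, water included, directly after the slurry goes in, and base the ranking on how much each culture changes. Concentrated food digests often give cultures unequal acid levels at the first sample, even after thorough dialysis. The likeliest explanation is that some acid arrives with the digest. Her subtraction would preserve any such gap, so an ingredient could take first place simply by starting highest.

She can withdraw 1 mL, spin it straight away at 13,000 × g for 5 minutes at 4 °C, and keep the supernatant at −80 °C. The calculation to begin with is ΔC = C(24 h) − C(0) for each acid and bottle, followed by ΔC(ingredient) − mean ΔC(water). The result is a net change, reflecting consumption as well as production, and it belongs in a table beside the starting values.

If the measured starting gaps are tiny relative to the differences among ingredients, her original arithmetic will serve. She cannot know that from one harvest, so approve the plan once the early samples are included.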